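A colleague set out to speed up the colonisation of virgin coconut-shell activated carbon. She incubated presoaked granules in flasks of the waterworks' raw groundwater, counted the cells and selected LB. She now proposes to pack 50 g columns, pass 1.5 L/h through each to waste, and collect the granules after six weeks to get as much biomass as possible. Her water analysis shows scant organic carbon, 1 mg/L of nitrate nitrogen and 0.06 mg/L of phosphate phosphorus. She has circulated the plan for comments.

Add up the nitrogen and phosphorus that the columns will receive before committing to a preload. Supply per gram equals concentration × flow × time ÷ dry carbon mass. In eight days, 288 L will cross each bed, bringing about 5.8 mg of nitrogen and 0.35 mg of phosphorus to every gram. Against this, 10 mg of substrate carbon calls for about 1.2 mg and 0.26 mg on a molar C:N:P ratio of 100:10:1, an estimate that errs high by assuming complete consumption.

The water is therefore sufficient for a sugar. Her screen rewarded LB for carrying minerals into a vessel that had no other resupply. In the columns that advantage should disappear, and sucrose, which remains on the carbon, is likely to give severalfold more attached cells. Glucose and acetate are poor alternatives because the carbon retains them less well.

I recommend that she shake each 50 g portion in 2.5 L of sterile 0.48 g/L sucrose at room temperature for 24 hours. She should measure dissolved organic carbon before and after, multiply the difference by the volume and divide by the dry mass, looking for about 10 mg/g. After a brief rinse, she can pack the beds and start the single-pass feed, which also inoculates them.

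The collection date should move forward to roughly day eight. That timing is approximate, but six weeks would forfeit much of the benefit, and by about two months the counts and community should resemble those on untreated carbon. Even at its peak, the film will generally be sparser and less diverse than a mature filter's.

For the measurement, she should sonicate granules and report flow cytometry counts per dry gram beside an unloaded control. Extraction must be identical throughout, as a single round may miss over half of the cells.

Finally, she should keep one LB column. Support for sucrose comes from just one groundwater, and it may not extend to recirculated feeds or water nearly free of either mineral.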